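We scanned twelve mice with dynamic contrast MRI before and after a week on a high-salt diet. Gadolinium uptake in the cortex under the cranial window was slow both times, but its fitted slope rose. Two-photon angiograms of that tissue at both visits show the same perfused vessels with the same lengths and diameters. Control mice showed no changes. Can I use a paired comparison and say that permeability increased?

A quick claim of higher permeability would be wrong if the tissue had simply gained vessel surface, because the Patlak slope approximates the product of the two. That concern arises when comparing different vascular beds, such as lesions and healthy white matter. There, you would report plasma volume and show contrasts with and without it as a covariate. Its direction in lesions varies between labs and needs checking, and because wider vessels hold more plasma per unit surface, adjustment can conceal real leakiness.

Your angiograms show that perfused vessel lengths and diameters stayed the same. Surface is therefore unchanged, and your paired comparison is appropriate.

1. Fit the average curve from the same cortical region at each visit, and inspect the residuals as usual.
2. Subtract each mouse's baseline slope from its final slope.
3. Report the mean change with its confidence interval, using a paired t-test if the differences are roughly normal.
4. Compare those changes directly with the changes in controls.

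You need no plasma volume covariate here. A clear rise can reasonably be read as increased permeability.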